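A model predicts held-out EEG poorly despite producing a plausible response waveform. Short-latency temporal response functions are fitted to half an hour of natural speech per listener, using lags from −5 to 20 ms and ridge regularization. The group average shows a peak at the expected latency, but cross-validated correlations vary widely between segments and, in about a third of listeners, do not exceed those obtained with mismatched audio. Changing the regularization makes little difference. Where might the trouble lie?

Most likely nothing is wrong with the fit, and prediction correlation is simply an insensitive test here. Lags up to 20 ms capture mainly the brainstem response, which explains a tiny fraction of EEG variance, so correlations around 0.01 or lower are unsurprising. Sampling noise in a short segment is about as large, and regularization cannot remove noise from the test data.

To check, pool the held-out predictions over the full half hour and compare against a few hundred mismatched or circularly shifted pairings. Filter prediction and EEG identically, trying a high-pass around 30 Hz, since slow cortical activity otherwise dominates the variance. Also compare each listener's odd and even segment waveforms. A repeatable wave V with weak prediction means the response is there.

If that doesn't help, look for uneven noise. Muscle bursts can dominate both fitting and scoring, so plot segment correlations against EEG variance. If the noisy segments are the failures, mask large artifacts, notch out mains harmonics and weight segments by inverse variance.

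Next, consider the predictor. A broadband envelope is a poor description of what drives the brainstem. Half-wave rectified audio, averaging the fits for both polarities, is a reasonable start, and an auditory nerve model with adaptation usually does better. Widen the lags to about −10 to 30 ms too, so that the response isn't cut off.

If particular listeners have flat or smeared waveforms, check timing by fitting early and late portions of each recording separately. A shifting peak suggests clock drift or trigger errors, which need resampling or realignment. Then run a few minutes of clicks with a vertex to mastoid montage. Poor click responses point to electrodes, sound delivery or hearing.

Should those all pass, record 45 to 60 minutes or use peaky speech, and judge individuals by wave V size relative to the noise at negative lags.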